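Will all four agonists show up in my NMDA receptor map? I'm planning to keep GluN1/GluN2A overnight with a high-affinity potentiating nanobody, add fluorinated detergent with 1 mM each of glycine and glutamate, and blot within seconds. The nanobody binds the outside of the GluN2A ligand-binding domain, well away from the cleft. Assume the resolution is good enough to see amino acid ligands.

People will ask whether the nanobody covers the entrance, but your epitope excludes that. Look instead at the timing: a modulator has hours to select the active shape, and the ligand gets seconds to enter. When activation means closing around the ligand, a site closed in advance may be hard to get into.

GluN2A's clamshell binds glutamate and GluN1's binds glycine. If your nanobody potentiates by favouring clamshell closure, I'd expect both glycines but possibly weak or absent glutamates. Four closed clefts could then be misread as four bound agonists.

I'm extrapolating from slim evidence in GABAA receptors, whose lids are built differently. There, adding a potentiator first apparently closes the contacted subunit's empty pocket without touching it. Make a second sample with both agonists added before the nanobody, and record the timings. Refine without symmetry, measure cleft closure separately from ligand density, and confirm that pocket side chains are comparably resolved. If exclusion is operating, glutamate density should return in the agonist-first sample.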